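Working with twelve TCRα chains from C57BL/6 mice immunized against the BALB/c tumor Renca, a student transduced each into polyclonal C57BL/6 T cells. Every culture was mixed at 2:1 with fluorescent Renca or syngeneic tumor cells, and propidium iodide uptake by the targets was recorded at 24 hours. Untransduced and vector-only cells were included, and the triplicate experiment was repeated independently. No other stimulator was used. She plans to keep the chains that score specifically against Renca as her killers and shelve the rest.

The right rule follows from what generates the signal. When chains are screened by proliferation, a positive requires both recognition and expansion. A tumor may be killed without driving expansion, so such screens need splenocytes of the tumor's haplotype as a second stimulator.

Here the signal arises when dye enters a dead tumor cell, and all twelve chains were measured that way. A T cell that kills without dividing still registers. No chain had to pass a growth test, so splenocytes would have nothing to rescue, and her plan is sound.

Fluorescence identifies the targets and propidium iodide identifies the dead ones, which gives this quantity for each well:

Dead fraction = dye-positive fluorescent targets / all fluorescent targets.

Some death is spontaneous, and some comes from the polyclonal cells' own alloreactivity. The untransduced and vector-only wells capture both. She should therefore compare each chain with those controls, using ANOVA with Tukey's correction, and keep the chains that significantly raise Renca death while sparing the syngeneic line. The others can be shelved as showing no specific killing under these conditions.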